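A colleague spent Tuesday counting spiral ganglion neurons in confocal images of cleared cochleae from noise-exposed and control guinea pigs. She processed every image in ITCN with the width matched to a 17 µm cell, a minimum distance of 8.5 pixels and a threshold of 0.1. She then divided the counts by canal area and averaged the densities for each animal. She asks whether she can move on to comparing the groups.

Read the detection threshold first, which in her case is 0.1 throughout. ITCN overcounts by roughly 60% when it runs at 0.0, as the copy on the official ImageJ website reportedly does because it lacks that control. Her copy has the control, and she used the value that should come close to counting by eye. She can compare the groups using her densities as they stand, and give the software source and settings in her methods. Applying the 0.63 correction meant for counts at 0.0 would make her numbers too low.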